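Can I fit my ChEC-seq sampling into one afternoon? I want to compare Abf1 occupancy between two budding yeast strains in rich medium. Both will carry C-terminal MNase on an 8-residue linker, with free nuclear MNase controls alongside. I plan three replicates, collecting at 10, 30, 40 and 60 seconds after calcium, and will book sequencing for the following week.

**Best answer:** A schedule like this depends on a closely tethered enzyme being able to touch its substrate. That can fail if the carrier holds the attachment point too far away, which is the probable reason that Rap1 with 8 residues at its C terminus shows no detectable cutting. With such a fusion, every time point would be wasted.

You, however, have C-terminally tagged Abf1 in budding yeast, which is known to cut essentially the same with 8 residues as with 33. You're also comparing occupancy, so nothing depends on getting sharper peaks.

Keep your construct and your booking. Stagger the calcium additions so that each reaction is stopped on time, and use the point with the best signal over background at known sites for both strains, typically 30–40 seconds. An afternoon is reasonable.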